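Anything applied to living cells to make a measurement possible may shift their baseline, even when they look healthy. Heart cells grown from stem cells, for example, are electrically paced to standardise their rhythm. Pacing can hide inherited differences in the length of each beat, probably by cutting short the voltage drift between beats. Users planning delivery assays should bear this in mind.

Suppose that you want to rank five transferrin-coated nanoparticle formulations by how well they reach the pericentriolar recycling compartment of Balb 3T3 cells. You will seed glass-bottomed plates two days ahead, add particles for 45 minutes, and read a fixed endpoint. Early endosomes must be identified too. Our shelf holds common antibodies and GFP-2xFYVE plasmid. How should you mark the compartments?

Transfecting every well would, like pacing every culture, impose one altered state on all the samples. The probe masks PI3P, which is needed to maintain your particles' destination. Good formulations could then score as badly as poor ones, although the particles' exact route would need testing.

Two days of 2xFYVE expression has much the effect of blocking Vps34 in these cells. Rab11a spreads outwards and the central compartment is lost. Free transferrin is still released normally, so that assay cannot validate your plate, and neither can a software gate for low GFP.

We recommend leaving the cells untransfected and staining EEA1 and Rab11a after fixation. Include a free-transferrin well stained for γ-tubulin, confirm accumulation beside the centrosome, and rank formulations by their three-dimensional overlap with Rab11a.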